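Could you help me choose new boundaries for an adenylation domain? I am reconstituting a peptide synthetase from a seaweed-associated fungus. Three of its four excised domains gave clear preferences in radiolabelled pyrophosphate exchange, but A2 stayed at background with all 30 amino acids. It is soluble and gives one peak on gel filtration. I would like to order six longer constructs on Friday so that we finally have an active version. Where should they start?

Hold the order until you have tested your present A2 by hydroxylamine trapping. Exchange requires adenylation to reverse, so a functional domain can give background counts, and longer versions might do the same. Trapping needs only forward activation.

Test all 30 amino acids in 300 µL reactions containing 10 µM A2, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8. After 16 hours at 30 °C, add 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Spin, read at 540 nm and subtract each substrate's no-enzyme blank.

If something clearly beats the no-amino-acid control, keep your boundaries. Confirm the best hit by intact mass with the phosphopantetheinylated thiolation domain attached. Use about two equivalents of amino acid and ATP, since excess can load several residues.

Nobody can promise a hit, as the frequency of this behaviour is unknown. If trapping also fails, broaden the panel, check folding and try retaining the upstream condensation domain.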